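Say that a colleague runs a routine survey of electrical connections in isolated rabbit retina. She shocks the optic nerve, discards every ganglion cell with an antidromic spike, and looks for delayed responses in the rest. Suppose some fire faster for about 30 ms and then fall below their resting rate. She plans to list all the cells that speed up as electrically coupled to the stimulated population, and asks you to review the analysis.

The list needs a drug test before it can carry that label. Discarding cells with antidromic spikes does not establish that the remaining responses came through the network. In isolated amphibian retina, early excitation can persist under a gap-junction blocker that removes the later suppression. That is reason to check how rabbit behaves.

She should take cells with resting rates above 1 Hz and measure the rise and the fall separately, each against the 320 ms before the shock. She should then repeat the shocks on those cells in 100 µM meclofenamic acid.

Should both responses disappear while resting activity and antidromic spikes elsewhere in the retina continue, she can consider coupling for both. Should the fall persist, she needs independent evidence that the drug worked. Should only the rise persist, coupling alone is an unlikely explanation for it, and her next steps are to confirm uncoupling and apply glutamate blockers.

For now, she should title the list "Cells excited after optic nerve stimulation" and schedule the paired recordings.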